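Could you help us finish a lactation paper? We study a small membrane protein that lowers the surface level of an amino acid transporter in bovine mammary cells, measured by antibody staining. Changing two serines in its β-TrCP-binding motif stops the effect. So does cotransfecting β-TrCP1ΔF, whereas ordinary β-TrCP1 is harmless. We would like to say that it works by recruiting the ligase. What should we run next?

Put your effort into removing the cells' own ligase. The serine changes and the fragment both deny access to one motif, so they would agree even if a different partner did the work. Your harmless control may just spend less time on that site.

Make a line lacking both β-TrCP paralogs, then a derivative with the receptor restored. Give these and the parental line empty vector, wild-type protein or serine mutant. Divide each transporter signal by the empty-vector signal from the same line, since losing the ligase can itself change surface levels.

You can claim ligase dependence if the wild-type ratio rises to the mutant's in the knockout and drops again on restoration. If it stays below the mutant's, the motif probably has an additional role. Until then, claim only a requirement for the motif.

Should you try siRNA first, describe any surviving effect as "persists after knockdown," because a little receptor may be enough. The supporting evidence concerns HIV-1 Vpu and differs among laboratories, so verify the outcome in your bovine cells.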